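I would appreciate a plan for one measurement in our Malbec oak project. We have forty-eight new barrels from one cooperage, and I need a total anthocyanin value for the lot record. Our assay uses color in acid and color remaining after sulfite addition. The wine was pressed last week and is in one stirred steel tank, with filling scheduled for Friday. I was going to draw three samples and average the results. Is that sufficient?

Go ahead with three samples and your usual assay. This measurement becomes troublesome after long aging in separate barrels, when about half the pigment has polymerized and subtracting the sulfite-resistant part leaves a small remainder. The between-barrel coefficient of variation can then reach 30–50%. Your wine is a week off the press and in one mixed tank. Most of its pigment should still be bleachable, and there are no barrel differences to sample.

1. Draw three separate samples shortly before filling, while the tank is well mixed. Flush the valve first so that you collect representative wine.

2. Centrifuge all three in the same way. Wine this young carries yeast and grape solids, which scatter light and inflate absorbance.

3. Prepare an acidified portion and a sulfite-treated portion of each sample. Use fresh sulfite solution and keep to the volumes and waiting times in your standard procedure.

4. Read both portions at 520 nm against the appropriate blanks. Young Malbec is dark, so make sure the readings lie within the instrument's linear range, and correct for dilution and path length.

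5. Subtract the scaled sulfite-resistant color from the total pigment color in acid, and convert to concentration with your usual factor. Do this separately for each sample.

6. Calculate the mean and the standard deviation, s. With three results, the 95% confidence interval is the mean ± 4.30 × s/√3. This describes your sampling and bench repeatability. If you want it narrower, a few more determinations from the tank will help.

7. Enter the mean and interval in the lot record with the date and assay name, and label them as the tank value before filling.

That one value describes the wine going into all forty-eight barrels, so you can fill on Friday as planned.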